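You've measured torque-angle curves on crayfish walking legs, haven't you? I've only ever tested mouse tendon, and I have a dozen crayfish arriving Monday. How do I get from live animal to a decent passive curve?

I haven't done bench work myself, but your tendon methods will transfer well, with torque and angle replacing force and length.

1. Hold the crayfish in aerated, dechlorinated water with separate shelters, and allow two for practice.
2. Chill one in ice for 20 to 30 minutes until unresponsive, kill it by your approved method and remove a walking leg at its base.
3. Keep the leg in crayfish (van Harreveld's) saline at a fixed temperature, around 15 °C, and test within two hours.
4. Start with the merus-carpus joint, a simple hinge. Glue down the merus, splint the distal joints and align the hinge with the rotation axis, so it moves horizontally.
5. Find the force range with small weights first. Expect millinewtons or less, which your tendon load cell may not resolve.
6. Precondition with five slow cycles, then move in 5 to 10 degree steps both ways, short of the stops, holding each for 30 to 60 seconds.
7. Multiply force by perpendicular lever arm, subtract a run without the leg and plot both directions.

Expect a slack middle, steep ends and some hysteresis. Twitches or sudden force rises suggest active muscle, so rest the leg and repeat. Finally, cut both muscle apodemes and retest to separate joint from muscle stiffness.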